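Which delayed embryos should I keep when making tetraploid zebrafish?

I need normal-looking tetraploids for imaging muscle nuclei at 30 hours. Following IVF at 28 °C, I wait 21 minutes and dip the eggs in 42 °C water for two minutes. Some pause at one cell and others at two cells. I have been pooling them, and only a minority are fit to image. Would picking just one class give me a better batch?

Keep both classes, and try dipping at 18 minutes. Either kind of stall can give a normal embryo, and neither tells you whether the heat did damage. That depends on what the zygote was doing when you warmed it. At 21 minutes it is entering mitosis and is easily harmed. Slightly earlier, between the joining of the pronuclei and prophase, it has about two minutes of greater tolerance. Don't jump back to the customary 13 minutes, which is another sensitive period.

Your fish may run a little fast or slow. Stain untreated embryos for DNA and both α- and γ-tubulin, sampling every other minute from 10 to 30. If fusion ends near 18, split several clutches among starts at 13, 16, 18, 20, 22 and 24 minutes.

Throw out embryos with uneven cleavage or acellular patches. For each start, multiply the fraction stalling cleanly by the fraction of those that look normal the next day, and choose the largest product. Confirm 100 chromosomes in a sample. Expect tetraploids to die by about day five whatever time you use.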